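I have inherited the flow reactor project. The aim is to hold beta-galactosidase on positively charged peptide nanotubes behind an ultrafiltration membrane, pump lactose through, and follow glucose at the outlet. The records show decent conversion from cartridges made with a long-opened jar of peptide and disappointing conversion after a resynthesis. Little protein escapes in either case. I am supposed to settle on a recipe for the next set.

The standard move would be to grow tubes around the enzyme, but that bathes it in loose peptide molecules, which may inhibit it. It could be perfectly retained and still barely work. That would also explain the jar, since powder can partly assemble on the shelf and thereby become gentler.

I only know of this effect with RubisCO, so I need three vials before committing: enzyme by itself, enzyme with just-dissolved peptide, and enzyme with the same amount of purified tubes. If only the second suffers, I will keep enzyme and monomer apart.

That means briefly sonicating 10–20 mM peptide in buffer and giving it three days on the bench. Waiting still leaves some monomer, so I must sediment the tubes, using about 400,000 g for an hour at 4 °C, and throw away the supernatant. The resuspended tubes then get enzyme for 16–20 hours at 4 °C, followed by another spin and resuspension.

Surface attraction should hold it there. Before filling cartridges, I will check that activity withstands washes containing up to 300 mM salt.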